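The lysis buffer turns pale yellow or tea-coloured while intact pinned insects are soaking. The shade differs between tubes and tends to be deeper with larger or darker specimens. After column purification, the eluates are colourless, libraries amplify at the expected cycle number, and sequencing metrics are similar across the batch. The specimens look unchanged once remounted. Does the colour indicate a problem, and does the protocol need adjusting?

No, the colour is normal, and the protocol doesn't need adjusting. Dried insects release pigments from the cuticle and eyes, along with gut contents and browned material from aged tissue. Larger and darker specimens have more to give up, and it takes so little to tint a small volume that they can look just the same afterwards.

Some pigments, particularly melanin, can inhibit enzymes if they carry through purification. Your colourless eluates, expected cycle numbers and consistent sequencing metrics show that this isn't affecting your libraries. An extra cleanup would only cost you DNA, and a shorter soak could lower the yield. The shade is also a poor guide to DNA content, so keep setting library inputs by fluorometric measurement.

If a future sample gives a tinted eluate and amplifies late, run a qPCR on it neat and diluted tenfold. The dilution should come up about 3.3 cycles later, and a much smaller gap points to inhibition. In that case, repurify that extract with a method that retains short fragments. Otherwise, carry on with the next batch as you are.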